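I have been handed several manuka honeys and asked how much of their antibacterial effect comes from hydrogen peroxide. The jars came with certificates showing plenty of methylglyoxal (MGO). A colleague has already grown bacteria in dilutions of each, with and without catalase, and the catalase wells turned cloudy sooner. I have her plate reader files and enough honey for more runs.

I can't credit all that rescue to the honey's peroxide, because catalase can also weaken inhibition by MGO alone. I need artificial honey with matched MGO, diluted identically, with and without catalase. Dilute manuka mainly lengthens lag, so I'll record 24 hours and measure delays against broth with the same catalase treatment. If catalase removes P hours from honey's delay D, and R hours from the MGO control's, the peroxide share lies roughly between (P − R)/D and P/D. That adjustment is unvalidated, so I'll also measure peroxide directly.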